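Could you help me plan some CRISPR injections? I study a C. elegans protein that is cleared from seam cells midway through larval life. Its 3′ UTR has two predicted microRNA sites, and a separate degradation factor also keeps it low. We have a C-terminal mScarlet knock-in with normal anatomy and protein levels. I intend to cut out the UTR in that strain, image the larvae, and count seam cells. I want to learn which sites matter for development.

The biggest change I would make is to edit untagged worms too. A tag can weaken a protein without altering its abundance or the animal's anatomy, so that even a severalfold excess causes no defect.

1. Inject tagged and untagged strains separately to make identical edits, and keep both parents as controls. Crossing cannot practically separate mScarlet from a neighboring deletion.

2. Remove each site precisely, then both together, since they may be redundant. Cutting out the whole UTR could also remove elements that promote expression.

3. Quantify expression in the tagged lines, matching stage and cell type. Fold derepression = (mutant signal − background) / (tagged parent signal − background). Confirm by RT-qPCR that each edit changes mRNA similarly in both backgrounds.

4. Pilot 15°C, 20°C and 25°C before settling on scoring conditions, because severity can depend on temperature.

5. Decide what the sites do from the untagged lines. Score tagged lines alongside, recording actual seam cell counts so that differences in severity show. Similar derepression with milder defects in tagged worms points to interference.

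6. Measure a direct target of the protein in both parents. If your protein represses it, a higher level in the knock-in suggests reduced activity.

7. Before dismissing a site, combine its deletion with loss of the degradation factor, and compare with that mutant alone. The combination may be lethal, so maintain it with a rescuing array and score offspring that lose the array.

Do not clear the tag because your most severe genotype looks equally bad in both backgrounds. A huge excess can push even a weakened protein over the threshold.

The evidence for masking rests on one protein with one tag, so I cannot say how likely it is, or whether moving the tag would help. If a moderate allele behaves alike in both backgrounds, you can use the mScarlet lines for phenotyping too.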